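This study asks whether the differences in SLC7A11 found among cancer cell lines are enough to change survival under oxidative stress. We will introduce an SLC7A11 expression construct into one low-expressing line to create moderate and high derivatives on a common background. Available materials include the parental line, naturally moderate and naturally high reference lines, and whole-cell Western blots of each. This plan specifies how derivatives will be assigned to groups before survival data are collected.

Groups will be assigned by measured cystine uptake. Equal bands would probably leave each derivative less active than its reference, including in the moderate group. The proposed explanation is that introduced SLC7A11 competes with other transporters for SLC3A2, which it needs to reach the plasma membrane, whereas a blot detects protein anywhere in the cell.

1. We will generate a range of derivatives, including some with bands clearly stronger than each reference.

2. Parental cells, references and derivatives will be assayed together in 12-well plates, using medium with 5 µM cystine and 0.04 µCi of [14C]cystine per well. A time course will establish the linear range, and erastin will confirm specificity. Cultures will be unstressed, since peroxide raises uptake and glutamate depletion lowers it.

3. Fold uptake will be calculated as background-corrected counts per cell divided by the corresponding parental value. Roughly two- to fivefold is a guide for moderate lines and tenfold for high lines, but our references will set the targets.

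4. Derivatives nearest those targets will be selected and labelled accordingly. An overly strong band will not justify exclusion. Neither plentiful SLC3A2 nor a rise over parental uptake will count as proof that all the added protein functions.

5. We will estimate the shortfall by plotting uptake per unit of total protein against normalised band intensity, separately for natural and engineered lines. No fixed correction will be used, because the mismatch is known from few lines, all with C-terminal tags, and tag or background may contribute. If its cause affects interpretation, we will measure surface SLC7A11 and test SLC3A2 co-expression.

6. Each selected derivative will be compared with its reference under 1 mM hydrogen peroxide. Moderate uptake can protect while high uptake can increase death, so misassignment could reverse our conclusion. Glucose starvation is a weaker check because both levels become sensitive.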